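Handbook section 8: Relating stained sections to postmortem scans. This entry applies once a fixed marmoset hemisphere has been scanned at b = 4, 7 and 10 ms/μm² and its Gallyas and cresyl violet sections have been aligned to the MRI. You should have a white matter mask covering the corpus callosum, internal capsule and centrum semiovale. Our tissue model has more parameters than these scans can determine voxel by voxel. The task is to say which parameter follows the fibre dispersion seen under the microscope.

A quick regression on dispersion alone is liable to announce, with near certainty, that extra-axonal space is replacing axons. Dispersed white matter tends to contain less myelin, so that slope carries a density effect too. Step 3 is the essential protection.

1. Calculate area fraction and structure tensor dispersion for both stains, and tabulate their correlations. This shows how much density could leak into the dispersion slope.
2. Reduce each shell to its l=0 mean and l=2 anisotropy. Keep both, because fanning and axon loss lower anisotropy alike and differ mainly by a small shift in the mean.
3. **Fit Y = Xβ once, with an intercept and all four centred metrics.** The dispersion coefficient then describes voxels of equal density, and the intercept gives the baseline signal. Read the Gallyas coefficient, since cresyl violet dispersion is no substitute for it.
4. Form Δy = βδ, where δ spans the metric's 0.1th to 99.9th percentiles, to express the change across the tissue. Bootstrap voxels for its covariance C, so that noisy measures count less.
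5. Simulate about 20,000 parameter sets from fixed-tissue priors and perturb each parameter. Move fractions in opposing pairs to keep their sum at one. Learn the derivative's mean μ and covariance Σ as functions of baseline, which avoids fitting the model.
6. Evaluate Δy ~ N(aμ, a²Σ + C) for every candidate. Integrate over positive and negative a, because the change is unknown, and normalise.
7. Rerun each metric separately. A changed winner reveals shared variance.
8. Overlay predicted and measured patterns and calculate their chi-squared distance, because some candidate always wins. Pure dispersion should leave every shell's mean effectively unchanged. Log mismatches as unexplained.

Support for this procedure is still narrow, so never skip the last two steps. It considers one parameter or swap at a time and cannot correct for unstained features such as unmyelinated axons.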